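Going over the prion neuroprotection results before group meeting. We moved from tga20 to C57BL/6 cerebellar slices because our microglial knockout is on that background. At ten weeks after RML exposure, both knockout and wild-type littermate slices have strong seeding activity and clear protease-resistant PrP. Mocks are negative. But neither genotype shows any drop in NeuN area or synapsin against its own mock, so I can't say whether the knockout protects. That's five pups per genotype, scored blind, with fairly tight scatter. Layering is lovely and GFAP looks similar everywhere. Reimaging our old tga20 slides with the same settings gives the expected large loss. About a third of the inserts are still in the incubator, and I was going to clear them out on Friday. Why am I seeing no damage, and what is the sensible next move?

Most likely it's too early, so don't clear those inserts on Friday. Tga20 overexpresses PrP severalfold and degenerates much faster. Wild-type slices can follow roughly the live mouse's RML timetable, with neuron loss lagging about two months behind the prion plateau. Unchanged GFAP tells you little, and your controls argue against failed infection or imaging.

Keep feeding the remainder and split them between weeks 20 and 24 after exposure, with matched mocks and pups represented evenly. If numbers are thin, use week 24 alone. Onset in C57BL/6 slices is uncertain, so monitor propidium iodide or neurofilament light in the medium. Good cultures can last that long, but start a backup batch. Meanwhile, stain existing tissue for calbindin, since NeuN misses Purkinje cells.

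If mocks deteriorate before damage appears, cross the knockout onto tga20, or pilot 22L, which targets cerebellum strongly.

At group meeting, say that both genotypes propagate prions, but protection remains untested until wild-type slices show loss.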